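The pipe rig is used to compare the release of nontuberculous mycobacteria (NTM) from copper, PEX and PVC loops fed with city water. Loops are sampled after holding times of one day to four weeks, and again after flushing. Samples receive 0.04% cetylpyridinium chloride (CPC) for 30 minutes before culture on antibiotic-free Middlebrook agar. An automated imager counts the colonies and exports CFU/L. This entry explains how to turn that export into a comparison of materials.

1. Keep the plates and label the export as presumptive. The imager counts anything that grows. After long holds, other bacteria surviving CPC can inflate the result tenfold or more and reverse the order of materials.
2. Measure heterotrophic plate counts and disinfectant residual at every draw. Thousands of CFU/mL suggest poor selectivity, whereas a couple of hundred or fewer are reassuring. These guides are unvalidated, so track them against identifications from this rig.
3. Plate suspect water at several volumes to obtain 1 to 300 colonies. Try antibiotic-containing medium alongside, and check its recovery because antibiotics can suppress NTM too.
4. Use the imager's colony numbers to pick at least 10% at random, since choosing for variety distorts the proportions. Pick more if NTM are uncommon. With none among n picks, the share could still be about 3/n.
5. Identify the picks by MALDI-TOF with a mycobacterial library and positive control, using bead beating to break the tough cell walls. This is the essential step. High NTM qPCR cannot replace it, because a long hold can favor both NTM and their competitors.
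6. Log NTM, other organisms, unidentified isolates and failed subcultures in separate columns. Use acid-fast staining or sequencing on unknowns, as a missing match does not make an isolate NTM.
7. Multiply the exported CFU/L by (NTM isolates ÷ isolates analyzed). Use only that sample's fraction, because it can change with material, holding time and flushing.
8. Compare materials on the adjusted values. Include the raw values and numbers analyzed so that readers can judge the correction.
9. Flag cultures with low adjusted counts and high qPCR as compromised, and report both results. Overgrowth and CPC losses can make a material look better than it is, while dead cells can raise qPCR.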